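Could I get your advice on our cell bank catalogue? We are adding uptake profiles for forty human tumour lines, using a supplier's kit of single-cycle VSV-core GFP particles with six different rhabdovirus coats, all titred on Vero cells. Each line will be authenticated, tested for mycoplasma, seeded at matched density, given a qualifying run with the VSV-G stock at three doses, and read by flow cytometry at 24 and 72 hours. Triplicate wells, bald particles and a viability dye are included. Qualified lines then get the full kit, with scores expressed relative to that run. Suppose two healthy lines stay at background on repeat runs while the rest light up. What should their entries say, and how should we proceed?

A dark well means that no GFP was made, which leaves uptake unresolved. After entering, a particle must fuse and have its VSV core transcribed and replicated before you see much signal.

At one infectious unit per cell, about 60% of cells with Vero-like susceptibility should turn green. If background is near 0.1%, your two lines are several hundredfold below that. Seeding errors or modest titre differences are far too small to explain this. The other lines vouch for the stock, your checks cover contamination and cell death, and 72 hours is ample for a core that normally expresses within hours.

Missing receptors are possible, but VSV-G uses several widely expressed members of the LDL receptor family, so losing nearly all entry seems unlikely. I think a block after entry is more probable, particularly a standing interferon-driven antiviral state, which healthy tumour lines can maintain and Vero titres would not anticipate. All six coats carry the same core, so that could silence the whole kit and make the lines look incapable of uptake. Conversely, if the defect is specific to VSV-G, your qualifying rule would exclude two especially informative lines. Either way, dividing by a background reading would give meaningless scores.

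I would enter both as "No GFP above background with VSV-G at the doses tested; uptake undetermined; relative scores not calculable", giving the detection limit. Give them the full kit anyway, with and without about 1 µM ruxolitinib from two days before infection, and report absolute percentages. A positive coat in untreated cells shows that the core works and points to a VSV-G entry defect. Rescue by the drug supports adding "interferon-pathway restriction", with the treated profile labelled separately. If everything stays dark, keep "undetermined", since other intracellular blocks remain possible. That leaves the scoring of the other thirty-eight. If the reference could fail completely in two lines, could it be partly failing in others? VSV-G signal reflects both entry through that particular coat and the cell's support for the core. A line that admits it tenfold less efficiently might still qualify, yet all five other scores would be inflated tenfold. Readers would see unusually good uptake where there was only a weak denominator.

I would therefore drop both the qualifying rule and the division by VSV-G. Run all six coats on all forty lines, with Vero cells alongside. For each coat, take an unsaturated dose, subtract the bald-particle background and express the result relative to that same stock on Vero at the same dose. List VSV-G as one coat among six, and give undetected signals as upper bounds. Your two dark lines then get the same kind of entry as the rest, and are marked unresolved only if every coat fails.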